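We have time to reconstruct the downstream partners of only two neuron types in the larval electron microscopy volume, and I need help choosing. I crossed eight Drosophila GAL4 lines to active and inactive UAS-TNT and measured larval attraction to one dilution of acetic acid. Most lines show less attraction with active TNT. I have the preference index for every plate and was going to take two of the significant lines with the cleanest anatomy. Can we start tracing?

Hold off until you know which hits are real. All eight comparisons share the active TNT strain, which may lower attraction without any driver. That could make irrelevant neurons look necessary, and neither inactive TNT nor backcrossing rules it out. Evidence for this effect is narrow, so measure it in your stocks.

Cross both TNT lines to your background strain. Test these larvae and the inactive-TNT driver controls across several dilutions, then fix the lowest concentration giving strong, similar attraction in all of them. A maximal wild-type response does not establish that a dose is suitable.

Retest the candidates there, with all controls alongside. For each, fit a driver-by-TNT-form ANOVA and keep the line only if silenced larvae fall below both its inactive control and active TNT alone in post-hoc tests. Rank the survivors by (driver with active − driver with inactive) − (active alone − inactive alone), with confidence intervals.

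Check an unrelated driver and, where possible, confirm without TNT. Then trace the two best-supported types, as candidates for attraction at that concentration.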